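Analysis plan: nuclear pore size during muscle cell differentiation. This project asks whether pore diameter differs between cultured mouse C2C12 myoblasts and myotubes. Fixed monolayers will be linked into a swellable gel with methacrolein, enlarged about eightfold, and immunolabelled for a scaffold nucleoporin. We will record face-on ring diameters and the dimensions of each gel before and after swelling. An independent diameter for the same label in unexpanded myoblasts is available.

Gel dimensions will be accepted as a scale only after a pilot, because dense assemblies can expand less than their surroundings when anchored too long. For centrioles, hours of methacrolein mean roughly fivefold enlargement in an eightfold gel, and measuring more rings cannot remove such a bias.

The starting condition will be a separate 7–10 minute incubation in 0.1% (v/v) methacrolein at 37 °C, ended promptly with two or three 5-minute PBS washes. After gelation, samples will spend 1.5 hours at 85 °C in 200 mM SDS, 200 mM NaCl, and 50 mM Tris at pH 6.8.

This short treatment is suitable as a first choice for pores, but its optimum is known only from centrioles. The pilot will therefore cover 3, 7, 10, and 20 minutes in myoblasts. For each, local expansion will be calculated as mean expanded pore diameter over the reference diameter. We will adopt the time that best matches the gel factor, whether or not its pores are largest, and apply it identically to both cell states.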